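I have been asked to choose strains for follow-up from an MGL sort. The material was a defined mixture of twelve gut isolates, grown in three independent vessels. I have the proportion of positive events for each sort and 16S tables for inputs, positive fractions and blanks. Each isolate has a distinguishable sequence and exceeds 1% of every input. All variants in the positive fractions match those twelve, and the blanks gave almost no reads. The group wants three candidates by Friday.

My first question is whether ranking by enrichment would leave anything out. That happens when a taxon goes undetected in the input but keeps appearing in positive fractions. It could be a rare member or an intact contaminant that binds, and it would need its own culture test without a score. Here, everything in the positive fractions is one of the twelve isolates, and all twelve are well measured in every input. The usual ranking therefore covers every candidate, and I will use it.

First, I will apply the normal filter of detection in all three inputs and abundance above 0.1% in at least two. All twelve pass, and the blanks give me no reason to demote any.

Next, I will estimate binding probability for each isolate in each vessel as f × p / u. Here f is the proportion of events that were MGL-positive, p is the isolate's relative abundance in the positive fraction, and u is its relative abundance in the input. I will rank by the mean across vessels and plot scores against input abundance to check that the two do not track each other.

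Then I will grow the top three from our own stocks. Each sequence identifies one isolate, so there are no alternative species to test. I will match the vessel conditions as closely as I can, because surface glycans change with growth conditions.

Finally, I will measure binding by flow cytometry at the sorting concentration of MGL and across a titration, with unstained and detection-antibody-only controls. Staining must fall with 100 mM GalNAc and, in a separate tube, with 10 mM EGTA. I will call unblockable staining nonspecific, and treat a culture that fails to stain as inconclusive about its behaviour in the mixture.

Friday's shortlist will simply be the three highest mean scores.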